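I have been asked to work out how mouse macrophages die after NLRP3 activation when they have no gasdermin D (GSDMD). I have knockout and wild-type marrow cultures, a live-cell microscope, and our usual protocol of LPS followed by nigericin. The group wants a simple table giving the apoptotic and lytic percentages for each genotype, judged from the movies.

If I am judging shape, I need to ask what the trigger itself does to shape. Nigericin can leave knockouts swollen and necrotic-looking while their apoptotic caspases are active, probably because the ionophore upsets osmotic balance. I could miss enough apoptosis to reach the opposite conclusion, so I will use 5 mM ATP.

Could a caspase-3/7 reporter settle it instead? Positivity won't, since pyroptotic cells light up too. I need the order of events.

I'll prime with 100 ng/mL LPS for three hours, adding the reporter and 0.1 µg/mL propidium iodide (PI) two hours before ATP. After a baseline, I'll image every few minutes from stimulation until past two hours.

Each cell's lag is PI onset minus reporter onset, with wild-type lags defining simultaneous. Shrinkage and fragmentation with a clearly positive lag mean apoptosis, even if lysis follows. Swelling with simultaneous signals means primary lysis. Conflicts stay ambiguous.

ATP causes transient blebbing, which I won't count, and I need an NLRP3-inhibited control. Labs report mixed results here, so I'll first compare both triggers on our cells.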